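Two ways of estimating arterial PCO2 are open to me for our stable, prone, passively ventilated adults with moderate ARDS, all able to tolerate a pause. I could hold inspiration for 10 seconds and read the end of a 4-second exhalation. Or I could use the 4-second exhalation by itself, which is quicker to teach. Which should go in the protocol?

The options differ in whether the source can settle before it is sampled. Collecting for longer catches late arrivals, but may leave untouched any shortfall from incomplete equilibration beforehand.

Here the longer exhalation probably catches slow lung units, while the hold probably lets gas mix and approach venous PCO2. Long expiration alone appears to close only part of the gap. I would read low, and might blame the remainder on irreducible dead space.

I'll choose the hold, since the baseline gap isn't fixed dilution: both steps together remove essentially all of it on average, even in non-severe ARDS. I'll set 10 breaths per minute at 1:2, hold for 10 seconds, read the first exhalation and restore the settings. I expect 1–2 mm Hg above arterial, with a standard deviation around 3. Evidence is scant, so I'll verify that in our prone patients against blood taken just beforehand.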